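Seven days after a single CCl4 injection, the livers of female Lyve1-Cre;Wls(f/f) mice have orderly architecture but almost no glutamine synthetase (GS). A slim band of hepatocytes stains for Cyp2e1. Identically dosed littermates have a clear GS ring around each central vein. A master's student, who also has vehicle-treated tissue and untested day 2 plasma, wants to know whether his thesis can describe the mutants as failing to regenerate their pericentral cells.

**Question 1. Do these stains show that cells died and were not replaced?**

They do not. Wls deletion alone produces this pattern, and mice with the deletion already in place can escape detectable CCl4 injury while still expressing some Cyp2e1. An uninjured liver says nothing about regeneration.

**Question 2. How should he establish what happened?**

He should assay plasma ALT/AST and compare each genotype's histology with its vehicle baseline. He should expect high enzymes only in the dosed littermates, but he must measure them, since other zonation mutants sustain partial or full injury. Evidence for Wls protection is limited, so a pilot with earlier sampling is worthwhile.

**Question 3. Which experiment would test repair?**

He should injure first and delete afterwards, giving Cdh5-CreERT2;Wls(f/f) and Cre-only mice CCl4 followed by three daily tamoxifen doses, with parallel groups spared CCl4. Matching day 2 ALT/AST, supported by lesions and F4/80 infiltrates on days 3–5, establishes an equal start. GS, Cyp2e1 and E-cadherin domains on days 5, 7 and 15 then reveal whether zonation returns.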